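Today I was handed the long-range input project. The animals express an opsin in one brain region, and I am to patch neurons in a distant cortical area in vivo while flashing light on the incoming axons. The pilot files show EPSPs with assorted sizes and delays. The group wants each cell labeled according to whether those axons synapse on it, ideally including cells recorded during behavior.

The key step is to put 1 mM tetrodotoxin (TTX), by itself, on the cortex and see which EPSPs survive strong light. Direct ones should stay and indirect ones should go. My reflex from slices is to add 4-aminopyridine, but here there should be nothing to rescue, and it is a convulsant. Presumably the opsin depolarizes terminals enough for release, although why slices differ is unsettled.

I must also resist using the bath concentration, which is about a thousand times lower. Deep neurons might keep firing, and I would mistake their output for direct input. The lowest adequate dose has not been established.

For each calibration cell, I will first record baseline amplitude and onset with 2 ms flashes, both single and in brief trains. I want about 20 mW over roughly 400 µm, because dimmer light could delay direct responses. Then I will add TTX, inject current until I can no longer evoke a spike, and run the identical flashes. Survivors get marked as connected. The others get marked as having no detectable direct input, since I could miss weak synapses.

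I need two controls. In a few cells, I will follow with topical 20 mM NBQX and 30 mM AP5, which should erase a synaptic response. Afterward, I will search the histology for local opsin-positive somata that could pass for long-range input.

Once I have about 15 cells per pathway, I will compare the groups' pre-drug onsets and pick the best dividing line, probably around 5 ms. That lets me classify cells in behaving animals by latency alone, under unchanged light. Substantial overlap would mean staying with TTX.

The support for this is limited to mouse motor cortex with ChR2 or ReaChR, so I should check that I recover a known connectivity pattern. Lower power, poorer expression or deeper cells will require recalibration. If an established direct pathway disappears in TTX, I will troubleshoot light and expression before considering 4-aminopyridine.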